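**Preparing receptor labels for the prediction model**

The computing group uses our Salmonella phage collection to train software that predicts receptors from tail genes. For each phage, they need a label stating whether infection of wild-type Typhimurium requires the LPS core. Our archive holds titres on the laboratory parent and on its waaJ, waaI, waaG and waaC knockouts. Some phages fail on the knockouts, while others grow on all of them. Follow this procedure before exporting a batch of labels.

1. Mark labels based solely on the archive as unresolved. All four knockouts lack O-antigen, which can make a hidden protein available as a receptor. A phage that grows on them all may still need the core in wild type, and the model would learn the opposite.
2. Retest on ΔwaaB and complemented ΔwaaB. This step matters most, because it removes a core sugar, the Gal II branch, from cells that remain smooth.
3. Compare their O-antigen ladders with the parent's on a silver-stained gel. Reduced coverage could reopen the protein route and produce another false label.
4. Run ΔwaaL alongside ΔwaaG. Its core is complete, so it isolates the effect of losing O-antigen. Resistance means O-antigen is required and the truncations say nothing further. Increased sensitivity means O-antigen obstructs the phage.
5. Store plating efficiency as test titre over reference titre. Refer smooth mutants to the parent and truncations to ΔwaaL, so that each ratio reflects the core change.
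6. Fill in adsorption for every strain, including those that plaque well, because counts can miss attachment defects. Use 1 − (supernatant titre / cell-free control titre). The starting conditions are 0.01 phage per cell and 20 minutes, refined with a time course on the parent.
7. Assign "Gal II required" when ΔwaaB resists and its complement is infected, overriding the archive. For sensitive ΔwaaB, assign "Gal II dispensable, main chain unresolved", and never export this as core-independent. Annotate poor adsorption with normal plaquing on a truncation as probable core-assisted attachment to rough cells.
8. Support binding claims by preincubating phage with purified LPS. A Gal II binder should be blocked by parental and complemented LPS, but not by ΔwaaB LPS.
9. Name a protein only after deleting it in smooth and rough backgrounds, since its role may differ. Such switching is documented for just one phage and host, so the archive's error rate can be learned only by retesting.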